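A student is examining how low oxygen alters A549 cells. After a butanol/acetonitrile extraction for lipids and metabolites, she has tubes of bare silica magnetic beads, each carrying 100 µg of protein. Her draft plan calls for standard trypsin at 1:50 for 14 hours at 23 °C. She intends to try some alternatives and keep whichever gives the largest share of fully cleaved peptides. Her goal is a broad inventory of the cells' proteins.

Question 1: Which alternative most deserves a try, and why?

Answer: She should try heat-stable rapid trypsin, which can lengthen the protein list from these bead-bound aggregates by about a quarter. She adds 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide, followed by 10 µg of enzyme. After 40 minutes at 60 °C and 1,000 rpm, she collects the liquid, acidifies it with 50 µL of 2.5% trifluoroacetic acid, and desalts.

Question 2: How could her selection rule lead her astray?

Answer: The fully cleaved share is the number of identified peptides with no missed site divided by all identified peptides. Protein that never leaves the beads enters neither number. Her overnight digest could therefore win on this ratio while finding the fewest proteins.

Question 3: What would be a sounder way to choose?

Answer: She should prepare about four replicates of each condition from equal protein amounts, then rank protein and peptide identifications, sequence coverage and quantitative reproducibility above cleavage. This check matters because the benefit is not established across cell lines or laboratories.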